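A microbiologist who sees one plasmid band naturally assumes one plasmid. On pulsed-field gels, however, a large circle opened by a nuclease can travel alongside a linear plasmid of similar length. The count comes out short until sequencing or specific probes distinguish them.

An enzymologist can be similarly misled when the protease SPRTN trims the tail of histone H1. The shortened protein runs with the intact one, so a working activator seems idle. In each case, distinct molecules are merged because the gel reports only how far they move.

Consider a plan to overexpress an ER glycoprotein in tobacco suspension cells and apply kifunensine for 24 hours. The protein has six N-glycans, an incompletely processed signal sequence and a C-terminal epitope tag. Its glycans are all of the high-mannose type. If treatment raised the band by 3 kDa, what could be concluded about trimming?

Once more, distance travelled would be the sole evidence of identity. Three extra mannoses per glycan would fit, but so would a signal sequence of 2–4 kDa. Uncleaved protein could sit unrecognised at the predicted position, as the opened circle and clipped histone do, and normal trimming would be overestimated.

For this plant protein, that remains a suspicion. Its basis is overexpressed mammalian EDEM1, whose shift after prolonged kifunensine survives N-glycan removal and so cannot be wholly mannose. Slowed signal cleavage is the proposed, unconfirmed cause.

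From the blot alone, conclude only that migration is slower. To go further, compare denatured control and treated extracts on one gel, before and after complete PNGase F digestion. A gap that vanishes belongs to N-glycans, whereas one that persists shows that something else contributes.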